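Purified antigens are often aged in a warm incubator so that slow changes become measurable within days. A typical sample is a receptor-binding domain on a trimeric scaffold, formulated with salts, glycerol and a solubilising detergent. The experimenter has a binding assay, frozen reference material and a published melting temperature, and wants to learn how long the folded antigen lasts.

The detergent may move the melting point itself. Scaffolded wild-type SARS-CoV-2 receptor-binding domain melts near 49 °C without detergent but near 37 °C in 0.75% CHAPS. A customary 37 °C incubation thus unfolds about half, and it should be held near 25 °C. The cause is unproven, and shifts reported for other proteins vary in size and direction, so measure each formulation. Scan tryptophan fluorescence from 20 to 95 °C with and without detergent, then incubate 10–12 °C below the formulation's first midpoint and beneath the onset of unfolding.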